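Does scarcity in sequence data mean scarcity in the sample?

A bacterial genome assembled from short unpaired reads can look almost complete yet lack half its transfer RNA genes. They sit in repeats that the reads cannot span, however many are collected.

Likewise, the junction of a duplicated stretch of human DNA can be distinctive yet appear in hardly any accurate short reads, probably because the region sequences poorly. By different routes, both methods shortchange particular sequences.

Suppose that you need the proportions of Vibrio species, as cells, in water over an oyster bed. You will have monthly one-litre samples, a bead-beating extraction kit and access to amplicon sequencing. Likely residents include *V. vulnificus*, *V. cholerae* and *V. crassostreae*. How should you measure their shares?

Any shared PCR may also favour some sequences, leaving a species as underreported as those genes and junctions. Vibrio-targeted hsp60 separates species far better than 16S but, on limited evidence, inflates *V. vulnificus* and *V. cholerae* and understates *V. crassostreae*, which could reverse your ranking. The inflated pair have hsp60 on both chromosomes, which may contribute, as may primer affinity. Longer reads rescue assemblies, but here you need calibration.

1. Extract and sequence even and uneven mixtures of counted cells alongside your samples.
2. Classify the hsp60 reads, summing both copies within each species.
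3. From the even mixture, calculate efficiency as read share divided by cell share.
4. Divide read shares by efficiency and rescale to 100%.
5. Report corrected shares only if this recovers the uneven mixtures.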